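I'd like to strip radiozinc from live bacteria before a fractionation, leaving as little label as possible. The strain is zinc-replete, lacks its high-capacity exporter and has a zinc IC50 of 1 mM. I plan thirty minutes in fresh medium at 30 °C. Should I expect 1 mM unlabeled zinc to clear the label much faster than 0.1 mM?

You are relying on living cells to work normally in the presence of your reagent. Laboratory tools often change the process they are used to follow. A fluorescent actin marker, for instance, can partly correct a yeast mutant's shape, probably by altering the filaments it labels.

Your stronger wash also feeds zinc into cells with little export capacity. The surplus may inhibit them or dilute their internal label, so you could finish with overloaded cells that are no cleaner.

Expect unchanged or slower clearance. A chase at the IC50 is a substantial dose, and on limited evidence it can cut initial tracer efflux by about 40% relative to one tenfold weaker. Begin with 0.1 mM. Compare retained counts at a few doses, measure total zinc by ICP-MS before and after, and drop any dose that slows clearance while zinc piles up.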